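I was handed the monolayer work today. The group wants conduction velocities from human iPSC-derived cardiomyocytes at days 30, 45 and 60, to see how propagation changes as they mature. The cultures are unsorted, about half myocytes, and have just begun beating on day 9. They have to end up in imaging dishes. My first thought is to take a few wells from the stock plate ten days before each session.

That would give equal recovery times, but I would be dissociating on days 20, 35 and 50. Age at dissociation has its own effect. From about day 20, mixed cultures can become poor at reconnecting, so I might read a patchy sheet as a feature of maturation.

I will therefore seed every dish on day 15, provided beating is coordinated, and vary only the recording date. I need TrypLE for about 5 minutes at 37°C, then Matrigel and RPMI/B27 with 10 µM Y-27632. Even my earliest session clears the 10-day minimum for recovery. I will also reserve undissociated wells for each age, to compare velocity and maximum capture rate.

Staining cannot tell me whether this worked. I need to see 1:1 capture and continuous fronts at 60 and 100 bpm, with no islands on the amplitude maps.

The cutoff is only loosely established, and I do not know it for our line. Spare wells replated on days 14, 18 and 24, all mapped on day 45, should tell me.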